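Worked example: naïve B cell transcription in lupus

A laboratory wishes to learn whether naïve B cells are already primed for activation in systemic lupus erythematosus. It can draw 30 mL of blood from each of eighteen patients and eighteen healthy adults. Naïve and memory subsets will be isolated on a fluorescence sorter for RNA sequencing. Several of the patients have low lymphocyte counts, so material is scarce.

Apparent priming may reflect changed naïve cells or extra memory cells among them. Passing the product through the cytometer again cannot distinguish these explanations, since the same markers repeat the same misclassification.

The size of the risk is unsettled. With software gating of CITE-seq measurements, memory content in the IgD+ CD27− region can be close to a third and varies by disease. Sorted naïve cells from healthy people seem to be nearly all unmutated. No explanation is established, and results are mixed, so verification belongs in the protocol.

1. Stain for CD19, IgD, IgM, CD27 and CD38, and collect the usual subsets. Count the heterogeneous IgD− CD27− population separately, stating how it was defined.

2. Assemble receptors from every library and tabulate isotype and mutations per sequence. This is the decisive step. Expect unmutated IgM/IgD in naïve fractions. Heavily mutated IgM suggests unswitched memory, but slight mutation alone is insufficient evidence. Avoid equating reads with cells, as plasmablasts are rich in immunoglobulin RNA.

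3. Compare memory-like content between patients and controls. Clean fractions need no further gating.

4. Where contamination is found, consider refining later sorts. Display CD20 against CD24 and then CD21 against CD24, using polygons to capture intermediate expression. Select naïve cells as CD20-low/mid, CD24-low/mid and CD21-mid. Select both memory subsets as CD24+, additionally requiring CD20-low/mid and CD21-high for switched cells. Expect modest gains, since these boundaries are computational proposals untested in autoimmunity.

5. Measure recovery in a pilot from each group. Losses may be prohibitive in lymphopenic donors, and the discarded CD21-low cells are themselves of interest in lupus.

6. Repeat the group comparison of contamination, because narrower gates do not eliminate disease-related imbalance. If one persists, attribute priming to naïve cells only when it withstands adjustment for contamination or is confirmed at single-cell resolution.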